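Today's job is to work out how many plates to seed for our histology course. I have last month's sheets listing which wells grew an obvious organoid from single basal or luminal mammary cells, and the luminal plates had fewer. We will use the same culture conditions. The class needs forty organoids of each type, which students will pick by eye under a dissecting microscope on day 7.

Those lower luminal counts would worry me if I were estimating progenitor frequency. Small clones go unseen, and I would have to replate every well, even the bare-looking ones, to find them. But the students can use only what they can see and pick, so visible yield is exactly the quantity I need. I will divide forty by each population's fraction of wells with an obvious organoid, add a margin for variation and handling losses, and round up to whole plates. The existing sheets are enough for that.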